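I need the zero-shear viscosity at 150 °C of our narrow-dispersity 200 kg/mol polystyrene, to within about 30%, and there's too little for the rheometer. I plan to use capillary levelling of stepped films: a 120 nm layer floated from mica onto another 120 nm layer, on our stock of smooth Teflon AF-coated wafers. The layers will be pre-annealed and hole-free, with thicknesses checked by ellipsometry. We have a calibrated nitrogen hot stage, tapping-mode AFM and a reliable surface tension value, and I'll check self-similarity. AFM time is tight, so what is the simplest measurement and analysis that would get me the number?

Levelling measures how readily a film flows, so getting a bulk viscosity depends on what else contributes to that flow during the anneal.

Confinement should be negligible, because 120 nm is roughly ten times the radius of gyration and 150 °C is well above the glass transition. Elasticity should also have faded: these chains relax in seconds to minutes, so an anneal lasting hours probes terminal flow. Holes could nucleate on Teflon AF during that time, but you would see them and could avoid them.

Slip is less conspicuous. Entangled polystyrene on a smooth, non-adsorbing fluoropolymer can slide at the wall, multiplying the mobility by about 1 + 3b/h, where b is the slip length. With a mean thickness of 180 nm, a slip length of only 25 nm makes the apparent viscosity about 30% too low, and 100 nm or more is plausible here. Your self-similarity check would not protect you, since moderate slip preserves essentially the same quarter-power broadening and a very similar profile. You could obtain an excellent fit and be wrong severalfold. Separating slip from viscosity would require different thicknesses and more AFM time.

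I would therefore float the same two layers onto clean silicon with its native oxide, where adsorbed chains suppress slip and the bound layer is only a few nanometres thick. Scan the initial step, anneal at 150 °C for two hours, quench and scan, then repeat at eight hours total. For a viscosity of order a million pascal seconds, the step should spread over a few micrometres. Confirm that both annealed profiles collapse against position divided by the fourth root of time, and fit the numerical no-slip thin-film solution using your measured heights. The horizontal stretch gives surface tension divided by viscosity, and hence your number. Use the whole profile, because width errors enter to the fourth power. On silicon, I think your 30% target is very likely within reach.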